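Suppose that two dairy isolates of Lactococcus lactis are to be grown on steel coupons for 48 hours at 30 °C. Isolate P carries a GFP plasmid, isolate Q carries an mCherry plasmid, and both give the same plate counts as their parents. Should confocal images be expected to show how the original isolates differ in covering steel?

Notice that each original is represented by a single, differently altered substitute. Any response to the alteration is then inseparable from native behavior. Should Q's plasmid promote clumping, the images would show patchy coverage, and Q could be wrongly judged poor at spreading.

No confident prediction is therefore possible. Limited evidence from Streptococcus mutans indicates that an mCherry construct can aggregate one isolate without reshaping another, by an unknown route. Whether lactococci respond similarly needs testing, and equal counts do not answer a question about arrangement.

Put each plasmid into each isolate. Image all four strains and both parents separately, with one spectrally distinct counterstain, at five or more sites in each of three independent experiments. Compare P with Q using only versions that match their own parents within replicate variation.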